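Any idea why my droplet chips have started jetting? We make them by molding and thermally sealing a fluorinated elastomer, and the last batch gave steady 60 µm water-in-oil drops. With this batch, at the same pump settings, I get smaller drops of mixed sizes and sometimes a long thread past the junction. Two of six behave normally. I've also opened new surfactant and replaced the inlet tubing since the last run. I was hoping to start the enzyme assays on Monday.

My bet is that the channels partly collapsed during sealing. A smaller junction speeds up the flow and promotes jetting, and two good chips argue against the surfactant or tubing, provided all six shared them.

Run a good and a bad chip back to back with the same fluids and lines. If the fault follows the chip, compare junction heights and check for debris. Shallow channels call for less sealing pressure or heat. If water clings to the walls instead, dry the chip, treat it with fluorophilic coating and prime with oil. If both misbehave, try the old surfactant and check the tubing for bubbles.

For Monday, use the two good chips. Halving both flow rates may rescue the others, but recheck the drop size.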